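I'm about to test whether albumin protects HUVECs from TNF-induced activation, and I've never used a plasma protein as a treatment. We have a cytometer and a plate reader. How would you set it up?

I'd pretreat with albumin, add TNF, and measure adhesion molecules by flow cytometry.

1. Grow HUVECs at passages 2 to 5 to confluence in 24-well plates. Use 2% serum throughout the experiment, since serum itself supplies albumin.

2. Add infusion-grade human albumin at 0, 5, 20 and 40 mg/ml for 16 hours. The top dose is physiological but takes up a fifth of the volume from a 20% stock, so match that dilution everywhere.

3. Add TNF for six hours with albumin still present. Start around 1 ng/ml, ideally after a pilot titration, because saturation hides protection.

4. Detach gently with Accutase and stain for E-selectin, VCAM-1, ICAM-1 and viability. Save supernatants for an IL-8 ELISA.

Include untreated, albumin-only, TNF-only and vehicle plus TNF wells. The vehicle should match the bottle's stabilisers, usually caprylate and N-acetyltryptophan, which can have effects of their own. Use one albumin lot across at least three independent experiments.

If you see protection, wash the albumin out before adding TNF to distinguish an effect on the cells from interference with the cytokine. Fatty-acid-free albumin is the better choice if bound lipids interest you, but check its endotoxin, which activates HUVECs.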